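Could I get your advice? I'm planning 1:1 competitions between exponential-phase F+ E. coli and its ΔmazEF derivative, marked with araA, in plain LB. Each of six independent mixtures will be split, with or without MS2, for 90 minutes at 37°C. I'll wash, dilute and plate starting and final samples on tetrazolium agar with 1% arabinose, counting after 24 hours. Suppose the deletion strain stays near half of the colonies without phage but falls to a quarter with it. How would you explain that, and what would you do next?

Colony colour reports arabinose use, so I'd first ask whether the araA marker could produce this shift if mazEF did nothing. Plain LB offers little arabinose to exploit, and your phage-free mixtures stay at half after the same washing and plating. The marker would need a roughly threefold effect that appears only with MS2, which is implausible.

The counts also reflect which cells go on to form colonies, so infected cells that die after plating count as losses. That is still phage-dependent killing, and washing and dilution should limit new infection on the plate. A more relevant alternative is unequal access for the phage: MS2 needs F pili, so a parent culture with many unpiliated cells would look protected. That would take a substantial difference between closely related strains, but it is easy to check.

The likeliest explanation is that mazEF helps cells survive or keep growing during MS2 exposure, with the mutant-to-parent ratio falling from 1:1 to 1:3. Next, I'd restore mazEF in the deletion strain and confirm similar F carriage and MS2 adsorption. Then compare absolute viable counts and phage yields in separate cultures to learn whether the protection also restricts phage production.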